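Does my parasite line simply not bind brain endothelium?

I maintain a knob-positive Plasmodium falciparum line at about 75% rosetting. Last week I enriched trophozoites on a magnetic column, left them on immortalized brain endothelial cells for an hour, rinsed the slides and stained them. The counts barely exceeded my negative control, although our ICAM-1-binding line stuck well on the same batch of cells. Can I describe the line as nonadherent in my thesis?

Best answer: Not yet. Rosette partners probably cover the surface that would touch the endothelium. Your column cannot solve that, because purified infected cells then clump with each other. Let the parasites reach the monolayer before they display their adhesin, PfEMP1.

Suspend synchronized, unpurified rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. Put 500 µL in each well of an eight-well slide and coculture overnight at 37°C in 5% CO₂, until smears show pigmented trophozoites.

Skip the rinse, since any attachment will be weak. Take off the chambers and support the slide face down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes so that loose cells drop away. Fix for an hour in 2% glutaraldehyde, stain with Giemsa and count infected cells per mm² across at least ten preselected fields.

Results differ between labs, so test ring and trophozoite starts side by side, including binding and nonbinding nonrosetting controls and washing everything identically. Also immunostain the bound cells to confirm that they carry your rosetting variant.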